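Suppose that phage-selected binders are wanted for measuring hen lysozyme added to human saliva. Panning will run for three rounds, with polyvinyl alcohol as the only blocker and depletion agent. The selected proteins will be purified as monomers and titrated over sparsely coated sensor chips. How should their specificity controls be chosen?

The familiar worry, that multivalent binding will exaggerate affinity, is met by using monomers.

The library is also depleted against its blocker, and such a step is easily mistaken for proof that unwanted binders have gone. This can hide a cross-reaction when the blocker holds a relative of the target. Lysozyme binders panned in milk, for instance, can bind its α-lactalbumin as tightly as lysozyme despite depletion. Polyvinyl alcohol, however, is a synthetic polymer. It brings no protein into the selection, and so adds no homologue to the panel.

Choose the controls in the ordinary way, from the intended samples. Saliva contains human lysozyme, so titrate that beside hen lysozyme in the same assay and report the ratio of their dissociation constants. Include an unrelated protein and the unselected scaffold as usual.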